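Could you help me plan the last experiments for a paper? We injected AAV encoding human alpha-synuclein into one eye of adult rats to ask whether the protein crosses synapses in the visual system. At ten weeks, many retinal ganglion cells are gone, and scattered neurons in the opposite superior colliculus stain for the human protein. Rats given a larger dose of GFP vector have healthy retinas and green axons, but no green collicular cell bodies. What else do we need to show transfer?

The usual argument cites the GFP rats as proof that the vector stays put, but they only test healthy axons. Your dying terminals may release AAV that transduces collicular neurons, which then make synuclein themselves. That is a leading explanation, and the larger GFP dose does not weigh against it.

First, find a synuclein dose that spares the pathway. Calculate ganglion cell survival as 100 × injected-eye count / other-eye count, and check terminals with a marker specific to retinal input.

Next, compare four groups: the sparing dose, the damaging dose, GFP alone, and GFP mixed with the damaging dose. Match capsid, promoter and timing, and equalize total particles between the GFP groups. The mixture matters most. If collicular neurons turn green only with degeneration, treat the spread as nonspecific. If synuclein appears alone despite degeneration and sensitive GFP staining, transfer gains support.

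Evidence for vector release is indirect, and GFP protein could also leak, so check for transgene RNA in situ and vector genomes in isolated collicular neurons. For now, write that your data cannot separate protein transfer from vector transfer.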